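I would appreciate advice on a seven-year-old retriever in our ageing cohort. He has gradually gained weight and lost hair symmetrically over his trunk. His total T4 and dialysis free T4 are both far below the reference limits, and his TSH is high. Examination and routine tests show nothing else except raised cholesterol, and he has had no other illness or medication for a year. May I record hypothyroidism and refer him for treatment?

Low total and free T4 arise when the thyroid fails, but also when another illness or a drug suppresses them. In an acutely sick dog, you would therefore withhold the diagnosis and retest two to four weeks after discharge. Your retriever has no other illness or drug exposure, so there is no recovery to wait for, and his signs and TSH support thyroid failure.

Record hypothyroidism and refer him for routine treatment and monitoring. Free T4 performance is uneven across laboratories, so check that the limits you record belong to the kit used.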